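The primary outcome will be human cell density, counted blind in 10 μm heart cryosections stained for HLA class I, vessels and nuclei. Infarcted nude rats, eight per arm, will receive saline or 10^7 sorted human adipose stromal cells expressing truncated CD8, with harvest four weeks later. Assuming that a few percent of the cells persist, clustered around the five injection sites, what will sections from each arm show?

A few percent of your dose is roughly 300,000 cells, or 60,000 per injection site. If each deposit extends over one or two millimetres, a 10 μm section through it could contain a few hundred cells, which is readily detectable.

You could undercount if the cells reduced their HLA class I, but expression would have to fall nearly to background in most of them to hide the clusters. Adipose stromal cells express it constitutively, and inflammatory signals tend to raise it, so that is unlikely. Infarct autofluorescence could mimic occasional cells, but should not reproduce clusters with membrane staining around nuclei, and your saline arm shows that background directly.

I expect treated hearts to show patches of nucleated, HLA-positive human cells near the injection sites, mostly between or beside host vessels, with few or none in remote tissue. Sections that miss the deposits may be blank, so sample systematically through the injected region when estimating density. Saline hearts should show rat nuclei, vessels and scar with no specific human HLA staining, giving a human cell density of essentially zero.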